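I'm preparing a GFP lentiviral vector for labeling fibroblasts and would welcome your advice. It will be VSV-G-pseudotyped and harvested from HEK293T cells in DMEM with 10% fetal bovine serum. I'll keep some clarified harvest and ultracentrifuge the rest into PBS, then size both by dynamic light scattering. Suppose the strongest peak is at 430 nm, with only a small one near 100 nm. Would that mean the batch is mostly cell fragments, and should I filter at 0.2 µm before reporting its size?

Expect that peak from the vector itself, and take your size readings before filtering. Vector grown this way clusters at about 400-500 nm, both in harvest and after ultracentrifugation. The clusters persist while serum protein is scarce relative to virus, so extra PBS will not separate them. Filtering PBS-diluted harvest would erase the peak and take about half your p24 capsid protein with it.

Here is how to identify it in your batch.

1. Prefilter calcium-free PBS at about pH 7.2. For each preparation, mix 100 µL sample with 900 µL PBS.

2. Make parallel tenfold dilutions containing 10% serum. Mix 100 µL harvest with 90 µL fetal bovine serum and 810 µL PBS. For the concentrate, use 100 µL sample, 100 µL serum and 800 µL PBS.

3. Make corresponding blanks, substituting virus-free medium or PBS for the sample. These account for scattering by serum.

4. Measure promptly, keeping the pH below 7.4 and standing times equal. In serum-containing medium that turns alkaline, a calcium-dependent peak near 200 nm takes over within hours.

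5. Filter every sample and blank at 0.2 µm and measure again, with the same attenuation and measurement position.

Serum should essentially remove the harvest's large peak. In the concentrate, expect its intensity relative to the free-particle peak to fall about twentyfold or more. Use only aliquots for this test, since harvest diluted with serum transduces HEK293T cells severalfold less than harvest diluted without it. If you later need filtered vector and can tolerate serum, disperse it first and check recovery.

Should the peak persist, dilute further with serum held at 10%, then try pull-down using anti-VSV-G antibody and protein A/G beads, beside a beads-only control, before deciding what it is. If serum removes the peak and the signal above the blank survives filtration, keep the batch and report the unfiltered 430 nm peak as clustered vector.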